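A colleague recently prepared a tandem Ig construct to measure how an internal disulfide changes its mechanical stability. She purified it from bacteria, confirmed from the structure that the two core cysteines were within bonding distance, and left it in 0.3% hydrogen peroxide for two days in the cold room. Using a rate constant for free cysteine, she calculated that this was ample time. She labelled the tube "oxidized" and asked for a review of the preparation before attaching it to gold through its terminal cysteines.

Soaking in peroxide is the customary way to make a disulfide, but it depends on the oxidant reaching the thiols. A folded core probably excludes it, so neither bonding distance nor free-cysteine kinetics predicts the yield. Her tube may well contain mostly reduced domains.

She should repeat the treatment with copper. The protein, in buffer lacking EDTA and reductants, needs a night with 1 mM CuCl₂ and 0.3% peroxide. Parallel aliquots at 4 °C and room temperature will show whether it needs warming. In the morning, 30–60 minutes on ice with 20 mM TCEP will release the terminal cysteines while leaving well-buried bonds closed. Size exclusion then removes the reagents.

Before relabelling the tube, she should divide shortened unfolding steps by all unfolding steps and compare with untreated protein. The pulls must be strong and long enough to open reduced domains, which can be the tougher ones. These conditions come from a small set of titin constructs and can harm side chains, so she should also measure intact mass and look for aggregates.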